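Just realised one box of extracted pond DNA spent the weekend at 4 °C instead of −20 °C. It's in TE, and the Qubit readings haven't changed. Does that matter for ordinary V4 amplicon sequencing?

No, it should be fine. Extracted DNA in TE is stable at 4 °C for weeks or longer, because the buffer holds the pH steady and the EDTA inhibits nucleases. Qubit doesn't measure fragment length, but V4 is only about 300 bp with primers, so even modest degradation wouldn't matter.

Give the tubes a quick spin to collect any condensation, return them to −20 °C, and note it in your records. If you're running the PCR this week, you can just leave them in the fridge until then.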